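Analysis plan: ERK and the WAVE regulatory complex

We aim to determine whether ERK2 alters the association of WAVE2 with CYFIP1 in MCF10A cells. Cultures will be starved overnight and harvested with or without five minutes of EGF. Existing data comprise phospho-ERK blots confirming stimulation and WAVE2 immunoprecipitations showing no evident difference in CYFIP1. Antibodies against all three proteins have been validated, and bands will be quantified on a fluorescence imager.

**Primary outcome.** We will measure CYFIP1/WAVE2 in immunoprecipitates of total ERK2. WAVE2 precipitates represent all cellular complexes, so their response is roughly the ERK2-bound share multiplied by the proportion remodeled. Were that share 1%, losing CYFIP1 from a third would move the bulk ratio by about 0.3%. Our existing blots therefore leave the question open.

**Feasibility.** A pilot will test detergents in the presence of phosphatase inhibitors, starting with milligram quantities of lysate. Percent WAVE2 recovered divided by percent ERK2 recovered will estimate the bound share, understating it because of wash losses. If WAVE2 does not exceed IgG background, we will declare the assay uninformative.

**Quantification.** Each independent replicate will include both conditions, IgG controls and inputs. We will measure ERK2, WAVE2 and CYFIP1 within the linear range, imaging eluates separately where necessary. After subtracting background and confirming stable inputs, we will report EGF-to-control fold changes in CYFIP1/WAVE2 and WAVE2/ERK2 with confidence intervals.

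**Decision rules.** Reduced CYFIP1/WAVE2 with maintained WAVE2/ERK2 will count as altered composition. Matching reductions in both subunits relative to ERK2 will count as weaker recruitment of intact complex.

**Controls.** WAVE2 knockout should eliminate CYFIP1 from the eluate if it is recovered through WAVE2. Pretreatment with an ERK inhibitor will test whether any shift requires kinase activity.

**Secondary outcomes.** Material permitting, we will precipitate WAVE2 from the same lysates to assess the bulk population, including any buildup of released, altered complexes. Any actin assembly assays will include ERK2-bound material. If lysate is scarce, the ERK2 precipitation takes priority.

**Limitations.** Precedent is largely confined to one group's semiquantitative work on Akt, and applicability to ERK2 will be judged from our pilot and controls. A positive result would also be compatible with recruitment of WAVE2 that already lacks CYFIP1. We will not infer consequences for cell migration from these ratios.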